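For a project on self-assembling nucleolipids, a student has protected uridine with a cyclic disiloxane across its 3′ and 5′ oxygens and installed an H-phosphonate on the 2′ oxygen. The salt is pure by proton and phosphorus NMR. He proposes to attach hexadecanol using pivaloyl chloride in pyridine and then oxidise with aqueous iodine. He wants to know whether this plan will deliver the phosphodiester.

**Question 1. When is pyridine a poor solvent for this chemistry, and is this such a case?**

It is a poor choice when phosphorus is attached through the anomeric oxygen of a reactive sugar. The ring oxygen helps the activated group leave, and pyridine takes its place to give an N-glycosyl pyridinium salt. Hindered 2,6-lutidine is then used for both reactions, at the cost of a day-long coupling. In the student's compound, uracil occupies the anomeric position and the H-phosphonate is at 2′. That displacement is unavailable, even though the sugar is silylated, so his plan stands.

**Question 2. How should he carry it out?**

He should remove moisture from the salt and 1.5 equivalents of hexadecanol by evaporating them together from dry pyridine, then dissolve both in fresh pyridine, using about 2 mL per 0.1 mmol. He adds three equivalents of pivaloyl chloride at room temperature and samples the mixture after ten to fifteen minutes. Once the monoester is consumed, he adds two equivalents of iodine in 98:2 pyridine/water and stirs for about half an hour. He then discharges the colour with thiosulfate and partitions the mixture between chloroform and triethylammonium bicarbonate buffer. Silica chromatography in chloroform/methanol with 1% triethylamine, followed by another buffer wash, provides the triethylammonium salt.

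**Question 3. How can he tell that each stage has worked?**

Coupling creates a stereocentre at phosphorus, so the intermediate normally shows two ³¹P signals, each with a one-bond P–H coupling of roughly 700 Hz. Oxidation removes both the stereocentre and that hydrogen, leaving one signal close to 0 ppm. In the proton spectrum, he should look for phosphorus coupling to H-2′ and check that the chain and disiloxane signals integrate correctly.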